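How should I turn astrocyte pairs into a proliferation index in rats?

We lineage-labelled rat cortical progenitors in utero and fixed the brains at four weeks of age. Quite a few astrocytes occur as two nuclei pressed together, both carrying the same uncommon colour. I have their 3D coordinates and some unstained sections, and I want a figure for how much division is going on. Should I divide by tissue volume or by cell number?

Neither denominator makes those pairs a measure of division. In mouse cortex, roughly 20% of labelled astrocytes remain paired at three weeks, when proliferation is almost over, because separation slows along with division. Your pairs could likewise be old.

Stain the remaining sections for Ki67 and use positive labelled astrocytes divided by all labelled astrocytes scored, per rat, as your index. The mouse pattern may not transfer, so inspect the pairs too. If they are plentiful but Ki67-negative, they are not cycling, and timed EdU labelling can test whether they formed recently.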